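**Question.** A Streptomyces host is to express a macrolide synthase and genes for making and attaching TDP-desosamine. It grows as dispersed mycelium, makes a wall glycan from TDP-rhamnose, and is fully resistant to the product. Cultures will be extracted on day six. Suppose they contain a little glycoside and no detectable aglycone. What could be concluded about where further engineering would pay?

**Model answer.** Self-poisoning is the obvious worry with an antibiotic, but this host is resistant. More relevant is that an introduced process and a resident one are fed from the same source. Unless that source is ample, one can restrict the other without being noticed. Drug export through the transporter OCT1, for instance, can slow when a second substrate is supplied, possibly because the newcomer competes for it from inside the cell.

Here rhamnose synthesis could divert TDP-4-keto-6-deoxyglucose from desosamine. Absent aglycone seems to exclude this and implicate the synthase, but that assumes that polyketide output is unaffected by the sugar genes. In E. coli it can fall dozens of times over, for no established reason, and removing competing sugar pathways can raise titre more than tenfold although conversion was already complete. Whether Streptomyces behaves this way needs testing.

The result would therefore show complete conversion, while leaving the value of more sugar undecided. Grow a matched strain without the sugar genes, verify recovery, and calibrate both compounds. Calculate R as the producer's molar glycoside plus aglycone over the control's aglycone. A value near one supports synthase work. A value far below one calls for reducing the rhamnose branch at its RmlC step, if growth permits, preserving precursor synthesis and checking whether absolute glycoside titre rises.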